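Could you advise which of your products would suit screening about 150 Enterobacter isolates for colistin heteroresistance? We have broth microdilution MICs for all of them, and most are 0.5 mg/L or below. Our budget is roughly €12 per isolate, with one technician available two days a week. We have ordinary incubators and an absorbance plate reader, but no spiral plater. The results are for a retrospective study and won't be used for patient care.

I would use an abbreviated population analysis profile on agar you pour yourselves. I have no product range of my own, but any supplier can provide colistin sulfate with a stated potency, Mueller-Hinton agar, Petri dishes and 96-well dilution plates. Avoid colistimethate, which is an inactive prodrug. Allow roughly €4 to €6 per isolate, subject to local prices, leaving the rest for confirmation.

Prepare plates containing 0, 4 and 8 mg/L colistin, adding it to agar cooled to 50 °C, and use them within a week. Spread 100 µL of overnight broth, about 10^8 CFU, on each drug plate. On a second set, including the drug-free plate, spot 10 µL of seven tenfold dilutions to obtain counts, so no spiral plater is needed. Incubate at 35 °C and read at 24 hours, and at 48 if possible. Include E. coli ATCC 25922, the mcr-1 positive NCTC 13846 and, once you have one, a confirmed heteroresistant Enterobacter.

Define a positive beforehand, commonly as growth at a frequency of at least 10^-7 at eight times the highest concentration that leaves the main population unaffected. Confirm positives from independent cultures across 0.5 to 32 mg/L, and check the identity and MIC of a few survivors promptly, since resistance can fade without drug. At 20 isolates a week, screening takes about eight weeks, plus confirmation. Make the two working days consecutive and have a colleague start the cultures beforehand.

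If labour is tight, screen on the 8 mg/L plate alone and profile the positives plus a sample of negatives. Disks and gradient strips miss too much heteroresistance, and your plate reader cannot give subpopulation frequencies, although it is useful for standardising inocula.

Pilot with any isolates that showed skipped wells in microdilution, as these are your likeliest positives. Keep the low-MIC isolates in the study, and budget for plenty of confirmations, because heteroresistance is common in the E. cloacae complex.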